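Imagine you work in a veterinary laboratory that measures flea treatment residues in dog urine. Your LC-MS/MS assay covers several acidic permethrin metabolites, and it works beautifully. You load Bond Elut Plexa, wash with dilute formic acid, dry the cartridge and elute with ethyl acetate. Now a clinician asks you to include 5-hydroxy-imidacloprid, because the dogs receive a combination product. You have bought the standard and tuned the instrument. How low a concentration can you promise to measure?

You can't promise anything until you have compared sorbents. We tend to think that one general-purpose polymer is much like another, but under these conditions they can differ roughly tenfold. Your newcomer is a polar neutral, and Plexa may lose most of it, while Oasis HLB can recover essentially all of it.

So should you simply switch? No, because with this wash and eluent HLB can lose about nine-tenths of a phenolic acid such as 4′-hydroxy-3-phenoxybenzoic acid. Perhaps it binds too tightly for ethyl acetate to release it. That explanation is unproven, and the evidence is too thin to assume the same numbers in dogs.

Here is what you do. Make a urine pool. On each cartridge type, run blanks, three portions with every analyte added before extraction, and three with every analyte added afterwards. Divide the first peak area by the second and multiply by a hundred, and you have recovery. If the dogs have already supplied the compound, use a labeled version. If you get far more than a hundred percent, suspect interference.

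Now hunt for what you lost. Is it in the load effluent or the wash? Then retention failed. Does it appear when you elute again with methanol? Then elution failed. Change the polymer or test another eluent, remembering that trouble with ethyl acetate doesn't rule out other solvents. Adding more standard won't help a single patient sample. When nothing suits every compound, protect those that need the most sensitivity and give the others their own labeled standards.

After that, step up the wash methanol by five points at a time, stopping short of any loss. Check precision at the low end. In both watery and concentrated urine, divide the post-extraction spike area by the solvent standard area. That matrix factor, times recovery, tells you how much signal survives and where to set your spikes.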